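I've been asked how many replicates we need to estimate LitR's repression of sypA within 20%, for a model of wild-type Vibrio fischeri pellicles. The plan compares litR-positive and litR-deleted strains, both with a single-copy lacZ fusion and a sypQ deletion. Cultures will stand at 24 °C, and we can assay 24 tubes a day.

Before calculating anything, I notice that we would measure in a modified stock and report on the unmodified one. Working stocks bring their own biology, which tends to be credited to whatever is being tested. Laboratory E. coli looks like an empty host for attaching foreign sugar chains to proteins, yet its leftover surface-sugar genes can make a capable pathway look feeble.

Our unexamined extra is the sypQ deletion, which stops polysaccharide production and makes cultures easy to pipette. Having it in both strains cancels it only if it doesn't interact with litR. In static culture, losing litR roughly doubles sypA activity without sypQ, but barely changes it with the matrix intact. The evidence is narrow and the reason unknown. More replicates would just tighten my interval around the wrong number.

So the effect size must come from matrix-intact strains grown standing, as the pellicles are. I'll pilot both pairs together, six tubes per strain, repeated on separate days. I'll collect pellicle with liquid, disperse it thoroughly and read OD600 from the suspension I assay. The sypQ pair will serve as a separate test of interaction. Replicate numbers will come from the intact pair's variance, and if its ratio is near one, the model gets no substantial repression.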